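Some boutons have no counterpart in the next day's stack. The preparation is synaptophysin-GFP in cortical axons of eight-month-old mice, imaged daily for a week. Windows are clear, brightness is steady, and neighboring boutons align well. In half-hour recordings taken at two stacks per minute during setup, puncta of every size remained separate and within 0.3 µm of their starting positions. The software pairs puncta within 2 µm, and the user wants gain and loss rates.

Score the unpaired boutons as gains and losses in the ordinary way. Day-to-day pairing misleads in developing axons, where even large puncta wander, divide and fuse within minutes, making relocation look like replacement. Here the setup recordings show mature boutons holding position well inside the pairing distance, so that concern does not apply.

Confirm each event in the raw stack. Divide the number gained and the number lost by the previous day's count, multiply each by 100, and report both percentages for each animal.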